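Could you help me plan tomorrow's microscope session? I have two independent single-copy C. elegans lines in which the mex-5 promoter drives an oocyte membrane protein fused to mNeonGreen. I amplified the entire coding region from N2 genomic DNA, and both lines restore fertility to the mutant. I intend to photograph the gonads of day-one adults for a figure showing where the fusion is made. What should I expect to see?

Expect oocyte signal, but check the intestine too. Your genomic fragment retains native introns, whose GATA-factor sites, if present, might drive gut expression despite the germline promoter. Rescue does not exclude this.

Scan both intron strands, treating matches only as hints. Photograph whole animals, including long exposures, alongside age-matched untagged worms at identical settings. Subtract the controls' mean intestinal intensity before calling any glow autofluorescence. A remainder that exceeds control variation, is specific to the tag's channel and appears in both lines is probably real and belongs in your figure.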